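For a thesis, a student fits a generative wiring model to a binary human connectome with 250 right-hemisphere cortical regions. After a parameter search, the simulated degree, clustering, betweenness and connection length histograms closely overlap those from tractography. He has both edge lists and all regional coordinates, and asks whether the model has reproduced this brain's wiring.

**Which connections does this agreement chiefly reflect?** It reflects short ones. The usual summary, max(KS), rises more when short edges are swapped for similar-length alternatives, because clustering changes.

**What might remain wrong?** Nearly every long connection could be misplaced. Such errors cost less on the score while doing more to alter which regions are hubs.

**How can he find out?** He should report the fraction of empirical edges recovered in three bands, split at roughly 30 and 90 mm, alongside the Spearman correlation of nodal degrees. Poor long-band recovery rules out claiming reproduced wiring.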